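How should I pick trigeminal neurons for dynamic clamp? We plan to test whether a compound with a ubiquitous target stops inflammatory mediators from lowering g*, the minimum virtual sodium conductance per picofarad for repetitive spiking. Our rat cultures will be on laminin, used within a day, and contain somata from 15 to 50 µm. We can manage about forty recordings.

Best answer: You have a mixed population whose members may start at different distances from the same finish. Those nearest it will show the least change, leaving little for any inhibitor to remove.

In dorsal root ganglia, those are the tempting small nociceptor-like cells. Their g* drops just 10–30%, against roughly 45–65% in medium–large neurons. Trigeminal cells may behave similarly, in which case choosing small ones could hide real protection.

Spend your first recordings on a vehicle pilot across sizes, and expect, provisionally, to choose larger cells that spike transiently. From −65 mV, increase conductance until rheobasic stimulation gives more than three spikes, finding rheobase again during mediators. Use before-minus-during differences, because g* can reach zero and ruin a log ratio. Test the compound in whichever class gives the largest fall relative to its scatter.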